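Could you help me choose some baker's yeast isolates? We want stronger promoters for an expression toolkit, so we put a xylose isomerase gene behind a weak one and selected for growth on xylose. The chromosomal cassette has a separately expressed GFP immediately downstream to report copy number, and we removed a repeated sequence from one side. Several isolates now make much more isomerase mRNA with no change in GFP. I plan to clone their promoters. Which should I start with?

Start by counting isomerase gene copies, because some isolates may have no improved promoter to clone. Removing the repeat closes only the easiest route to duplication. Other routes can copy the useful gene and leave even an adjacent GFP behind.

1. Prepare DNA from each isolate and several parental cultures. Keep the isolates' time off xylose short, since tandem copies collapse.
2. Run qPCR within the isomerase gene and at a single-copy locus on another chromosome, checking that both efficiencies approach 100%.
3. Subtract reference Ct from target Ct, then subtract the parental difference to obtain ΔΔCt. Relative dosage is 2^(−ΔΔCt). Judge it against the parental spread.
4. Sequence each promoter, and divide the fold increase in mRNA by dosage. Extra copies with a quotient near one explain the gain by themselves.
5. Prioritize altered promoters with increased expression per copy, and retest them in the parent.

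The evidence for this problem comes from one bacterial locus, so I cannot say how common it is in yeast. These measurements will tell you for your cassette.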